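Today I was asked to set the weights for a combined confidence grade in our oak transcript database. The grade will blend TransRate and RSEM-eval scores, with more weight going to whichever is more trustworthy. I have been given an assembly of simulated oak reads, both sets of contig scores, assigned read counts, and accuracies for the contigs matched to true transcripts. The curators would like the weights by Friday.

I could weight each tool by its overall correlation with accuracy, but then the weights might mostly reflect how it handles redundancy. Accurate contigs contained in longer ones can be stripped of reads and given bottom scores. If there are many, they could determine which tool gets the larger share.

Before choosing weights, I'll plot scores against accuracy and flag TransRate's floor and RSEM-eval's nonpositive impact scores. Read counts and containment checks will tell me whether those cutoffs are catching redundant contigs, misassemblies, or both.

Next I'll get Spearman correlations, with ties averaged, for every matched contig and again for the subset flagged by neither tool. The curators will see both versions, including counts, cutoffs, and a paired bootstrap interval on each difference. The first describes the scores the database would actually receive. The second describes grading where reads remain, and can't justify weights by itself because I selected it by score.

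If one tool leads both times, favoring it is defensible. If the order flips, I'll explain that neither wins overall and ask whether the grade is meant to penalize redundancy.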